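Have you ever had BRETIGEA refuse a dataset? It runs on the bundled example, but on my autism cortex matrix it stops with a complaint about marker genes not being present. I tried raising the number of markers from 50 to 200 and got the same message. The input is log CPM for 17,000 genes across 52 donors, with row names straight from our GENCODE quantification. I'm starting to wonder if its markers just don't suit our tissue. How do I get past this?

Your row names are the likeliest problem. GENCODE quantifications usually label genes with versioned Ensembl IDs, whereas BRETIGEA looks for gene symbols such as AQP4 and GFAP. If nothing matches, asking for 200 markers won't help. The markers themselves are generally well suited to human cortex.

Check head(rownames(x)) and sum(rownames(x) %in% markers_df_brain$markers). Names beginning with ENSG and an overlap of zero confirm it. If you already see symbols, look for attached IDs or stray spaces. If you see row numbers or donor names, the gene names were lost on import or the matrix needs transposing so that genes are in rows.

To convert, use the same GENCODE GTF you quantified against. Read it with rtracklayer::import, keep the gene records, and match your row names to gene_id to get gene_name. If you don't have that file, strip the version suffixes with sub("[.].*", "", rownames(x)) and map from ENSEMBL to SYMBOL using mapIds with org.Hs.eg.db. Drop unmapped genes and keep the highest-expressed row for each duplicated symbol. Do this on a copy, so your differential expression can keep its Ensembl IDs.

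Then run brainCells(x, nMarker = 50, species = "human") on the renamed numeric matrix. Log CPM is fine, and some missing markers are normal after expression filtering. If it still stops, count the matches for each cell type, then relax your filter or omit any type without coverage using the celltypes argument.

Once it runs, check each score's direction against familiar markers, such as RBFOX3 for neurons, AQP4 for astrocytes and PLP1 for oligodendrocytes. The scores are relative abundances rather than percentages. The oligodendrocyte precursor score is usually the least trustworthy, as its markers barely correlate in aged cortex. Younger donors may differ, but use it only if its markers correlate with each other in your samples (a pairwise median nearer 0.4 than 0.1) and random subsets of them give similar scores. Report your autism results with and without adjustment, because glial activation can raise the scores and may be part of the biology you want to find.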